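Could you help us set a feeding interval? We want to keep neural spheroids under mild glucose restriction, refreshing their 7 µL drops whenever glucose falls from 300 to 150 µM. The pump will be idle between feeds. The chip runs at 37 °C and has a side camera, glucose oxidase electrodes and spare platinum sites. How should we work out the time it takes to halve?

Think about what happens between feeds, when your sensor keeps manufacturing the substance it responds to and nothing flushes it out. A readout like that trails behind a falling input, because earlier output is still being counted.

For you, that substance is hydrogen peroxide. If it builds up, glucose will halve well before the current does, and feeding on the current would starve the spheroids more than you intend.

How much builds up differs among setups, for reasons that haven't been tested. Coat a spare site in each drop with enzyme-free hydrogel, and record a full idle period with and without tissue. If those sites give little current and tissue-free drops read correctly after evaporation correction, take the interval straight from calibrated current.

If not, include peroxide as a second species. Stop the flow on peroxide alone to find its clearance constant, kP. Then record spheroids for several hours, scale background-subtracted current by the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). The amount of glucose halves in 0.693/k. Use the whole of k, since both sensor and tissue deplete the drop, and allow for shrinkage when converting to concentration. This model is only lightly tested, so assay a few drops harvested at your chosen interval.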